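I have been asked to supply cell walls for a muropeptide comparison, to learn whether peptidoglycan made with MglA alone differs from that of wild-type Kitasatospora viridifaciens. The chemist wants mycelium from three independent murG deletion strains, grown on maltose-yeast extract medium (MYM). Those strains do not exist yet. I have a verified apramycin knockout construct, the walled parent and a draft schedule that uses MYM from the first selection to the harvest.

The schedule has the cells losing murG on MYM. That can yield no mutants, even though MglA supports normal growth there once a deletion is established. I will instead select on L-phase medium (LPMA), with 20% sucrose, and stay on it through restreaking until the second crossover removes the gene. When sensitive PCR finds no intact murG, I will move the strains promptly to MYM, since prolonged osmotic stress can select wall-free variants, and check for hyphae before harvesting. The evidence is only qualitative, so I will run MYM selection alongside.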